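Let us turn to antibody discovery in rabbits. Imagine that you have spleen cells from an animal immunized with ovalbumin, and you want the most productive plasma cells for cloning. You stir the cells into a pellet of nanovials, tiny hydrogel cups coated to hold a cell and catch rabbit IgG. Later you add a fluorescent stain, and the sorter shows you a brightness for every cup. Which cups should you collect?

Brightness records all the IgG a cup has caught since it first met the cell suspension. That includes loading, when every cup shares liquid with every plasma cell. You might expect ice to solve this, but cold only slows secretion, and captured antibody stays put. You could end up cloning an idle bystander.

So we put a decoy in the liquid first. Add unlabeled, soluble anti-rabbit IgG to the cold cells at about 25 µg/mL, and only then introduce the cups. Load for an hour on ice while the decoy mops up escaping antibody. Next, rinse it away over a strainer, still in the cold, or it will mop up your signal too.

Now warm the cups in fresh medium for just half an hour, chill, and stain. Why so brief? Given enough time, a middling producer fills its cup as completely as an excellent one, and you lose your ranking.

Do not assume that dose is established for rabbits. Try loading both ways, and confirm that empty cups darken while the brightest remain bright.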